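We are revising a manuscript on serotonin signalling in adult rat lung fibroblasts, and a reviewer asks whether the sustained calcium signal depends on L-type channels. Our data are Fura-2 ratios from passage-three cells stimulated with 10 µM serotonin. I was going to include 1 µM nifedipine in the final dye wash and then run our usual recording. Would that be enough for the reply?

It would leave the answer ambiguous. Lung fibroblasts can respond to that dose with a calcium rise, which would begin unseen during your wash. Serotonin might then look weaker simply because resting calcium was higher or stores were lower. This is only sparsely documented, so look for it directly.

Spend your first session on depolarisation. Exchange 50 mM of the bath NaCl for KCl, then test serotonin. If serotonin works and potassium does nothing, tell the reviewer that L-type participation is unlikely.

If potassium produces entry, move the nifedipine treatment onto the microscope. Capture two minutes beforehand and the entire five-to-ten-minute wash-in from a darkened reservoir, and do likewise for vehicle. Measure every cell against its own pre-drug average.

A drug-evoked increase, however short, means choosing a chemically distinct blocker and examining it alone too. With an unchanged trace, continue into serotonin plus blocker and compare peaks and plateaus across coverslips. Answer yes only if that blocker cuts both the potassium and serotonin signals relative to same-day vehicle.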